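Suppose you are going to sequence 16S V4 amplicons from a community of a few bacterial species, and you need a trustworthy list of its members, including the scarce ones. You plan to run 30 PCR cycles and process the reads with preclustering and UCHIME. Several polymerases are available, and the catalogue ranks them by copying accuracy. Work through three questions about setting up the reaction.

**Should you simply buy the most accurate enzyme?**

No. On a simple V4 mock at 30 cycles, Q5 and Phusion can halve AccuPrime's base errors while producing about eight times as many chimeras. Preclustering can remove roughly nine tenths of base errors, whereas UCHIME may leave as many as half the chimeras to pose as scarce members.

**How should you choose?**

Amplify a mock of known sequences with your current enzyme, AccuPrime and KAPA HiFi, at 30 and 25 cycles. Compare the reads with all possible chimeras of the references using mothur's seq.error, and note yield and denoised errors.

**Why can a more accurate enzyme make more chimeras?**

The cause is unsettled. Fidelity concerns inserting wrong bases, while chimeras may reflect a separate process, in which unfinished strands prime on related templates. Buffer, cycling conditions or an earlier plateau could also explain the gap. You can decide without knowing. Switch if a candidate gives clearly fewer chimeras with comparable yield and tolerable errors, minimise the cycles, and hold that protocol throughout.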